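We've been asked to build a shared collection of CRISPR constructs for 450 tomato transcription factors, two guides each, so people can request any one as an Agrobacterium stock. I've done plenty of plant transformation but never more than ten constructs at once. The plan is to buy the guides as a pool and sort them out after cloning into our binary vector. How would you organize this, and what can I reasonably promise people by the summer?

Assuming six months, I'd promise a verified first release of about half, and raise that once you've measured the cloned pool. Cloning can badly skew even a balanced pool, though it doesn't always.

1. If people want knockouts, put both guides on one oligo, making 450 constructs instead of 900.
2. Pilot 24 through to Agrobacterium.
3. Amplify the pool minimally (10 to 15 cycles) and Golden Gate it into a binary vector with a dropout marker. Plate far more transformants than you'll pick, after a short recovery.
4. Scrape and sequence spare plates, and forecast recovery from those frequencies.
5. Pick E. coli colonies in batches, initially three to four per design, and identify them by sequencing well-barcoded colony PCRs.
6. Rearray perfect clones. Once picking mostly yields repeats, remake the missing ones individually or as a smaller pool.
7. Transform Agrobacterium in 96-well format, confirm identities, and keep duplicate glycerol stocks in separate freezers.

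Price arrayed oligos too, as skipping the sorting may justify their cost. Promise correct sequence, with editing efficiency untested.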